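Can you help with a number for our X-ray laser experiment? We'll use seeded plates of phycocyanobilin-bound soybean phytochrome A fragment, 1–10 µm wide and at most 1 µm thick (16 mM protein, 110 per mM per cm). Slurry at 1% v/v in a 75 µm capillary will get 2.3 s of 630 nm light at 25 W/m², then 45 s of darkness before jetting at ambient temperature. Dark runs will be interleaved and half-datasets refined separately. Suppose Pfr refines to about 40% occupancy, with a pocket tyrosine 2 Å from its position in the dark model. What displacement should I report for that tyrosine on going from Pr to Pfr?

It helps to follow one molecule down your capillary, starting with whether it sees enough light. Your illumination delivers about 300 µmol of photons per square metre, which at that extinction coefficient means roughly eight absorptions per molecule. Absorbance through a 1 µm plate is about 0.18, and the average across the slurry is about 0.13. Shading is therefore modest, except in wide plates caught edge-on. With a quantum yield of roughly 0.15, substantial conversion is reasonable, and the photons arrive far too slowly to cause appreciable heating or two-photon excitation.

The molecule then spends 45 s in darkness. Could it be stuck in an intermediate, or have reverted? Phytochrome intermediates normally decay within milliseconds to seconds at ambient temperature, so the lattice would have to slow them greatly. Any reversion to Pr lowers the Pfr fraction without shortening the movement in molecules that remain converted, and your 40% already includes that loss. The femtosecond pulse then records the structure essentially before damage can move the side chain.

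Finally, could the mixture dilute the displacement? A single conformer fitted to averaged density would understate it, but you have refined Pfr as its own component. A 2 Å separation is also well above the few tenths of an ångström of coordinate error typical at around 2 Å resolution.

Report about 2 Å for the Pr-to-Pfr displacement in this crystalline fragment, with no scaling for occupancy. Name the atom or ring centroid measured, give the 40% occupancy separately, and use the half-dataset refinements to estimate precision.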